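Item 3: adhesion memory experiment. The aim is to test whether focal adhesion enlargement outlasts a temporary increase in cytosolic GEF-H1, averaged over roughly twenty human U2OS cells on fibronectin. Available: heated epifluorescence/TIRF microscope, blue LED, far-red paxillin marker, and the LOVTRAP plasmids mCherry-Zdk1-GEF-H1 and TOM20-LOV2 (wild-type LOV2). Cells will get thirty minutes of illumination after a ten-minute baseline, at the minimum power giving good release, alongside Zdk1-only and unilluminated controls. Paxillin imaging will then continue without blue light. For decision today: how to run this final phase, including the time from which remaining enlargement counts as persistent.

When the LED goes off, wild-type LOV2 returns to its dark state over tens of seconds to a minute or so, which makes it tempting to count anything beyond a few minutes as memory. That only tells you when the mitochondrial trap is ready, however. The GEF-H1 still has to get back to it.

During thirty minutes of release, the fusion protein can spread through the cytosol and bind partners, especially microtubules, unless your construct lacks that binding. Microtubule-bound GEF-H1 is largely inhibited, but it forms a reservoir that can return active protein to the cytosol as it dissociates or as microtubules depolymerise. Recapture could therefore lag well behind the photocycle, and adhesions could stay large simply because the stimulus is still present. The Zdk1-only control covers blue light effects but lacks these interactions, so its return time cannot set your clock. Unilluminated cells cover drift and dark leakage, but never undergo the redistribution.

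Fortunately, mCherry lets you watch the relevant protein directly. Excitation near 560 nm, like your far-red imaging, should not appreciably activate LOV2. Bleaching could imitate clearance, so express the signal in mitochondria-free cytoplasm relative to whole-cell fluorescence. Use epifluorescence for this, since TIRF samples only the bottom of the cell. Those regions will include microtubule-bound protein, which makes their recovery a usefully conservative criterion. Continued RhoA or myosin activity after recapture would be part of the persistence you are testing, although it would not locate the memory in the adhesion itself.

Run the final phase with paired paxillin and mCherry images about once a minute, using the same mCherry measurement during baseline and illumination. Start each cell's clock when its cytoplasmic signal returns to, and stays within, its baseline range, and continue for at least thirty minutes beyond that. Align the twenty cells to those individual times before averaging, so slow recapture in a few cannot create a false tail. Report cells that never recover separately as unresolved, and count enlargement above the time-matched controls as persistent only from measured recapture onward.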